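Dear student,

When a thawed virophage stock infects nothing, it is tempting to decide that the preparation was poor all along. But some of these little viruses, which multiply only alongside a giant virus, reportedly lose infectivity on freezing, for unknown reasons. Freezing a bigger batch would miss the point. An ordinary handling step can erase the property you want and leave the source to take the blame.

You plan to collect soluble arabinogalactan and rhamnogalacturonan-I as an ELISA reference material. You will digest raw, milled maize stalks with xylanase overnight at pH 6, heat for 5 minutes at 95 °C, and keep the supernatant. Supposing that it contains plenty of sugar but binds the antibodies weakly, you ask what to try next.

Before changing the source, notice that you would only ever have seen it after a temperature treatment. Such treatments favour whatever is sturdiest. Your supernatant resembles that thawed stock, and your heating block its freezer, so you might discard perfectly good stalks. The remedies differ, though. Virophages are frozen inside living host cells, whereas your liquid can be frozen directly.

With un-pretreated grass, those five hot minutes can cost much of the arabinogalactan and rhamnogalacturonan-I signal. The glycans probably precipitate with proteins attached to them, in which case removing the stalks before boiling won't help.

Repeat the digest and end it on ice for 5 minutes. Spin for 15 minutes at 4,000 × g and 4 °C, filter cold, and keep snap-frozen aliquots at −80 °C. Alongside, compare heated and unheated no-enzyme controls, and leave heat out unless their signals match.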